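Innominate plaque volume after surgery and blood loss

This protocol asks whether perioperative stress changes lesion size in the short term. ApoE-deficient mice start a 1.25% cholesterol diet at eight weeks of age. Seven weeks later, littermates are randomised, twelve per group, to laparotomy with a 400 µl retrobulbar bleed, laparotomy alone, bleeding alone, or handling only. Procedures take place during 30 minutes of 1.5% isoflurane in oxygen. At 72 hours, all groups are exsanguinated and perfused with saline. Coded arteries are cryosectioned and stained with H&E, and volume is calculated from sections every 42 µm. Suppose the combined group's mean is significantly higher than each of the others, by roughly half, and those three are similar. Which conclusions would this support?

The anaesthetic and the three-day wait could conceivably affect plaques, but they are shared across the groups, as is the terminal exsanguination. To explain your result, they would have to add about 50% in the combined group alone. Ordinary growth over three days should be small and common to all four. Isoflurane might contribute to hypotension after surgery and bleeding, but that would be part of how the combined insult acts.

A more relevant limit is what volume measures. Lesions at this age are fairly small, so recruited cells, lipid, oedema or intraplaque haemorrhage could plausibly enlarge them quickly. That affects the explanation, while leaving the size difference intact.

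The result would support the conclusion that laparotomy plus substantial blood loss causes larger innominate plaques at 72 hours in these anaesthetised, cholesterol-fed ApoE-deficient mice, whereas neither alone has a detectable effect. The pattern suggests synergy, which you should report using the surgery-by-bleeding interaction in the two-by-two analysis. It would not exclude smaller effects of either insult alone, or establish the mechanism, persistence, rupture risk or relevance to patients. Examining the existing sections for haemorrhage and foam cells, then staining for macrophages and lipid, would help identify the added volume.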